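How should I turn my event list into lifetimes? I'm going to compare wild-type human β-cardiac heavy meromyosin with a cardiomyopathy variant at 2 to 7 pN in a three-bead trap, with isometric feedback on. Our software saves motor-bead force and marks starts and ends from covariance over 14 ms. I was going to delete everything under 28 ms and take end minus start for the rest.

You are calling ends from covariance with feedback on. In those conditions, covariance can jump briefly during an apparent attachment and register as detachment, shortening lifetimes if myosin is still bound. Delete nothing yet. For each protein, superimpose motor-bead force during short gaps on clear detachments at similar loads. Where force outlasts real relaxation, join the neighboring events, provided the gap is under 28 ms (two windows) and force never regains baseline. That criterion is practical but unvalidated, so fit the unjoined list too. Apply your cutoff and take end minus start only after joining.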